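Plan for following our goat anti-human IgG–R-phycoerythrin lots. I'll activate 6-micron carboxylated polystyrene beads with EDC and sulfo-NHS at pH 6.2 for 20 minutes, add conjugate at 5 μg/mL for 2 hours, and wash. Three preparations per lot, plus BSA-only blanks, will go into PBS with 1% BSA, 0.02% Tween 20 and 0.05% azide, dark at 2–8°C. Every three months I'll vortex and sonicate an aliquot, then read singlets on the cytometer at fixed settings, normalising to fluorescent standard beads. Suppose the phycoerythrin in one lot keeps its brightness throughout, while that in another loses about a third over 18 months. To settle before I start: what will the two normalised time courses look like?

Bead fluorescence depends on both phycoerythrin brightness and how much conjugate stays attached. Could antibody loss mimic fading? EDC/sulfo-NHS forms amide bonds, often several per conjugate, which are stable for years in cold PBS. Azide suppresses microbial growth, BSA protects the protein, and only withdrawn aliquots are sonicated. Any merely adsorbed conjugate surviving the washes should leave early and similarly from both lots, so it is unlikely to resemble a progressive, lot-specific loss of a third. The standards correct instrument drift.

Relative to its starting value, the stable lot will stay near 100%, with a few percent scatter, while the other will decline to roughly 67% at 18 months.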